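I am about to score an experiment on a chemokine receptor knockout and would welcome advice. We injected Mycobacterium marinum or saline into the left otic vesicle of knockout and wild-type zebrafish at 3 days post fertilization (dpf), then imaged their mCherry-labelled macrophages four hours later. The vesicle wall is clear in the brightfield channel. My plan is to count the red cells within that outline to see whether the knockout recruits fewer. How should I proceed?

Count within the outline, as you propose. That boundary becomes misleading in larvae injected at 4 dpf, when macrophages enter the ear less readily and gather in the neighbouring tissue, which must then be included. You injected at 3 dpf, and at that age an interior count at four hours can reveal a recruitment defect.

Code the files so that you cannot see genotype or treatment. Work through each stack, counting every macrophage once and applying a consistent rule to cells touching the wall. For each genotype, calculate net recruitment as the mean count in infected ears minus the mean count in saline-injected ears, which allows for resident cells and the response to the puncture. Report the difference between the net values with its confidence interval.

If the knockout recruits fewer cells, check its total macrophage numbers and its response to an unrelated attractant such as leukotriene B4. Test tail fin amputation too, since a defect can appear with one stimulus and not another. Restrict any claim of specificity to the stimuli you tried.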